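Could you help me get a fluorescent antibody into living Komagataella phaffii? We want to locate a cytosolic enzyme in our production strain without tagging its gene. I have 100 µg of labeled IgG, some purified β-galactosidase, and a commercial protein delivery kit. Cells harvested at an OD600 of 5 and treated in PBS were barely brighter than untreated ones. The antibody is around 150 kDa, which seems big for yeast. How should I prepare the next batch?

Change the buffer and harvest earlier. The antibody's size may tempt you to digest the wall, but the cell-penetrating peptide Xfect carries β-galactosidase, three times heavier, into intact *Saccharomyces cerevisiae* and *Candida utilis* about as well as into spheroplasts. By contrast, young *C. utilis* cells in MES can yield two to three times the activity of the usual PBS procedure. Support is limited to this reagent and one strain of each species, so check your yeast with the enzyme before spending antibody.

1. Grow cells in YPD, diluting and regrowing dense cultures. Collect an early-log batch below an OD600 of 1 and a mid-log batch.
2. Wash and divide each between PBS and 10 mM MES, pH 6.0, with no added salt, at about 4 × 10⁷ cells per mL. This is your most important comparison.
3. Combine Xfect with 4–5 µg of enzyme per reaction for 30 minutes at room temperature. Prepare matching reactions without peptide.
4. Incubate with the cells for 60 minutes at 30°C, then wash in PBS.
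5. Strip surface protein from one portion with 1% trypsin in PBS for five minutes at 37°C. Wash, lyse, and add ONPG. Convert OD420/(minutes × assay volume in mL × OD600) using a standard curve. Also assay free enzyme in each buffer to detect direct effects on activity.
6. Dip another portion in 50 mM citrate, pH 4.0, return it immediately to PBS, and image with a titrated, permeant fluorogenic substrate. The rim should dim while the interior stays bright.
7. Use the best condition with 4–5 µg of antibody, again including a control without peptide. If the cells must grow afterward, give them 30 minutes in YPD at 30°C.

Before interpreting the pattern, confirm that the antibody binds its cytosolic target, for example by comparison with cells lacking that target. Antibody trapped in endosomes also looks internal.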